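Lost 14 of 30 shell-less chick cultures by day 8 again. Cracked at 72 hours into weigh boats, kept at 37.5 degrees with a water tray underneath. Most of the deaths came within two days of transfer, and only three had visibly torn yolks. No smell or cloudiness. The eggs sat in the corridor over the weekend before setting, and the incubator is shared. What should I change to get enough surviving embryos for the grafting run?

My best bet is the weekend in the corridor, since warm or fluctuating storage weakens both embryos and yolk membranes. Use fresh eggs, hold them at 13 to 16 degrees for under a week, and let them reach room temperature before setting.

Next comes cooling or drying in the shared incubator. Log temperature and humidity at shelf level, aiming for 37.5 degrees and 80 to 90% humidity after transfer. Keep each boat in a loosely lidded container with a little sterile water, and check that nobody has the CO2 turned up to 5%.

Transfer injury is also possible without a visible tear. Lay the eggs horizontally, leave them still for a few minutes so the embryo rises, and open them from below, just above the boat. Return them to the warmth in small batches. Infection sounds unlikely.

To separate these, leave ten eggs from the next batch unopened and candle them on day 8. Deaths among those point to the eggs or incubator temperature, while deaths only in boats point to transfer or drying.

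Your 53% survival is within the usual range for shell-less culture, so set about two and a half times the number you need, plus extra for losses after grafting. If that's impractical, graft through a shell window, which usually gives much better survival.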